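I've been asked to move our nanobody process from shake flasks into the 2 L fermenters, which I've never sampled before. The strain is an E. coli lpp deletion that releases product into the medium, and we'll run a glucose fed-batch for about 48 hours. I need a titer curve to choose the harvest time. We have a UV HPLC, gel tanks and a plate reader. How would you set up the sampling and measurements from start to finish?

I'd measure supernatant titer by SDS-PAGE, switching to reversed-phase HPLC only once the two agree on fermenter samples. In fermenters, Lpp-deficient cells can shed outer membrane vesicles that probably enclose product and hide it from HPLC, whereas SDS dissolves them. Your nanobody may be unaffected, but flask samples and spikes can't establish that. Beforehand, purify a few milligrams of nanobody from flasks, quantify it by A280 and freeze aliquots as your standard. Practice sampling with someone who knows the vessels, ideally during a water run.

Sample just before induction, then every four hours, allowing an overnight gap but covering the last 12 hours well. Disinfect the port, discard enough to clear the dip tube (usually 3 to 5 mL), and collect 5 mL on ice. Record time, broth volume, feed and base added, and OD600, diluting to read below about 0.5. Spin weighed tubes at 12,000 g for 10 minutes at 4 °C, and freeze untreated supernatant aliquots and weighed pellets. Always spin promptly and before freezing, because lpp cells are fragile and lysis inflates the titer.

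Heat unfiltered supernatant in SDS sample buffer and run several dilutions on a 15% or Tris-tricine gel beside a standard series and the preinduction sample. Stain with Coomassie and quantify the intact band near 15 kDa within the standards' linear range. Include OD-matched pellets to see what remains unreleased. Some host protein is normal with this strain, but a sharp rise with increasing viscosity signals lysis.

For HPLC, filter a portion through low-binding 0.2 µm membranes. Start with a 300 Å C4 or C8 column at 50 to 60 °C, running 10 to 60% acetonitrile with 0.1% TFA over 20 minutes. Inject 20 µL, read at 214 and 280 nm, and calibrate from about 10 to 500 mg/L, diluting samples to fit. Look for 90 to 110% spike recovery and no interfering peak in a nonproducing control, then compare early, middle and late fermenter samples with the gel. If HPLC reads low or host proteins overlap, keep the gel, remembering that purification may not recover enclosed product. Below roughly 10 mg/L, an antigen-binding ELISA is better.

Plot both titer and total product (titer times liquid volume, excluding the cells), since feeding dilutes the broth. Harvest when total product levels off, or earlier if clipping or lysis climbs, and confirm that time in a second run.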